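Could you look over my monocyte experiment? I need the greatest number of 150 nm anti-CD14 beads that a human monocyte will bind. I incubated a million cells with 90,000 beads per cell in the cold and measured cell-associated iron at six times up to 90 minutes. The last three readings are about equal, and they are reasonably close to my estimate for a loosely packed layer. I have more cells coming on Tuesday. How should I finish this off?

Use Tuesday's cells for repeated incubations, with new beads each time, and take capacity from where the load stops growing. Your present value might roughly double. Binding can halt with about 95% of beads unused, possibly because most bind poorly. The packing estimate cannot settle this, as its assumptions shift it severalfold.

Set up five tubes, each containing a million monocytes in 100 µL of cold PBS/BSA, and assign them one, two, three, four or five rounds. Keep your dose of 90,000 beads per cell for every round. Incubate for 30 minutes at 4°C, mixing gently at 10-minute intervals. Between rounds, spin for 10 minutes at 300 × g, remove the old suspension, and resuspend with unused beads. Finish with two washes and read iron against standards containing cells.

Expect levelling around round three, although experience across products is thin. Run CD14-negative cells alongside to reveal nonspecific gains, and give another tube the whole dose at once for the same total time. If later rounds match the first, your current figure holds.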